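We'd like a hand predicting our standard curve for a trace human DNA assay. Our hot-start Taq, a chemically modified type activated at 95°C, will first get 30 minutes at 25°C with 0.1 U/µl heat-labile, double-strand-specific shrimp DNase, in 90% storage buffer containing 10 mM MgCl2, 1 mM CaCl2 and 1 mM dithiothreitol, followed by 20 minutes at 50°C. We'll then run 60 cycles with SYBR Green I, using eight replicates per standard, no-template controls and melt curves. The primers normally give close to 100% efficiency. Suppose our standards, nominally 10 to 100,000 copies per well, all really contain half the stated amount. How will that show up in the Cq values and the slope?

Every standard will come up about one cycle later than it would at its stated concentration, and the slope will stay at about −3.32 cycles per tenfold dilution.

At 100% efficiency, half the starting template takes one extra doubling to reach threshold. Because all the standards are short by the same factor, their spacing is preserved and only the intercept rises. The curve will look normal, so nothing in it will reveal the error, and unknowns read against it will be overestimated twofold.

Your lowest standard will really average five copies per well. Random sampling will give it a Cq standard deviation of roughly 0.7 cycles, but fewer than 1% of wells should receive no template, so all eight will usually amplify.

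You might wonder whether the 50°C step could activate the Taq early and encourage primer-dimers. That would require substantial removal of the blocking groups, which normally takes minutes near 95°C and is very slow 45 degrees lower. There are also no primers in that incubation to extend. The hot start should remain effectively intact, and the pretreatment should not alter the prediction.

Expect a straight, parallel curve shifted up by one cycle, with about 13.3 cycles still separating the highest and lowest standards.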